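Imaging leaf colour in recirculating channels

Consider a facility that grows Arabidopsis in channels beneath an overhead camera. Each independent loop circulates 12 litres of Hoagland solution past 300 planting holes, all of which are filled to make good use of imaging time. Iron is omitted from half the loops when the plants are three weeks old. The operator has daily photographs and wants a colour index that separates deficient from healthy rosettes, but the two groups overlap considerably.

The capacity of such a system is set by its solution volume. Iron-starved roots produce transporters that also carry manganese and zinc, and these metals appear to intensify chlorosis as they accumulate. When many roots draw on one reservoir, each plant accumulates less and stays greener. Refining the colour index cannot recover yellowing that never developed.

For each metal, supply per plant equals concentration multiplied by total loop volume, divided by all the plants on that loop. A full loop here provides only 40 ml per plant. Reduce it to 120 plants (100 ml each) for clear symptoms, or 30 plants (400 ml each) for stronger ones. Spreading the same plants over more channels leaves their share unchanged unless solution is added.

Retain normal manganese, zinc and sulphate, stock the control loops identically, and renew all reservoirs together. Replicate with separate loops.

These volumes rest on limited evidence from small containers. Confirm them by piloting several stocking levels and calibrating the camera against chlorophyll extracted from leaves formed during treatment.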